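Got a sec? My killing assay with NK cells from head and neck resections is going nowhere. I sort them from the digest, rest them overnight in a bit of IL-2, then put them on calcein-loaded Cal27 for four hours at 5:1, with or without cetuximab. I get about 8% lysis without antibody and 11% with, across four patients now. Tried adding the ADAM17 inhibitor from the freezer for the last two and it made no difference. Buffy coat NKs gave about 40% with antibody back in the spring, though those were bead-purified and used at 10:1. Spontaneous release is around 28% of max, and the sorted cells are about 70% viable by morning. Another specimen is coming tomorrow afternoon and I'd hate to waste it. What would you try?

Most likely your NK cells are CD16-low and in poor shape after digestion and sorting. Tumour NK cells often start that way, and ADAM17 inhibitor at the killing step can't restore lost receptor. Your spring comparison also differs too much to validate this assay.

1. Today, get healthy donor NK cells ready. Tomorrow, put half through the same digest and sort, and test both halves at 5:1 and 10:1. Poor killing by both implicates the assay, by processed cells alone the handling, and by tumour cells alone the tissue.

2. Keep the digest to about 30 minutes, with inhibitor present, then wash. Sort with a 100 micron nozzle and no anti-CD16, since 3G8 blocks Fc binding.

3. Stain aliquots for CD16 after digestion and next morning. If it's scarce, expect little ADCC.

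4. Rest overnight in 5 to 10 ng/ml IL-15, and set ratios by live counts.

5. Use cetuximab at 1 to 10 µg/ml. Your spontaneous release is highish, so use healthy targets, wash well and shorten to three hours.

If cells are scarce, skip sorting and measure CD107a on gated NK cells in the rested digest, with Cal27, with and without cetuximab. I'd reserve some for that regardless. Ask today for matched patient blood if consent allows, as it's your best comparator.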